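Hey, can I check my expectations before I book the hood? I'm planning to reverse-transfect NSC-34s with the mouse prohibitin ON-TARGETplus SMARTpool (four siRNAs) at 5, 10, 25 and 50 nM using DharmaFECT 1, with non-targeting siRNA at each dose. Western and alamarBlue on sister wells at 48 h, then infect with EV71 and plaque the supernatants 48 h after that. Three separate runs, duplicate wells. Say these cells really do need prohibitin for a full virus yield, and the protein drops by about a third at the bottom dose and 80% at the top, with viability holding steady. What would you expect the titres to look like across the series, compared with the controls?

I'd expect titres to fall as the siRNA dose rises, with the non-targeting controls staying roughly level. At 5 nM the drop may be lost in plaque assay scatter, since two thirds of the protein remains. The clearest reduction should be at 50 nM, plausibly severalfold, though the size depends on how limiting prohibitin is. The remaining 20% should still support some virus production.

Could one of the siRNAs hit another gene and distort that? To erase the trend, it would have to boost yield enough to cancel a real prohibitin requirement, which is unlikely with a pooled, chemically modified reagent. Steady viability also argues against cell loss lowering titres. Go ahead and book the hood.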